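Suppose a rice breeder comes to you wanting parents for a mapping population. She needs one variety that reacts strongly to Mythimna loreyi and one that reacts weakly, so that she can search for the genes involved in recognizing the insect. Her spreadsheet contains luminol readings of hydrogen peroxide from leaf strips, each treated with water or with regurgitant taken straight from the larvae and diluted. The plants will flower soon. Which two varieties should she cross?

You cannot safely choose from that spreadsheet. Regurgitant does two things in this assay: it provokes peroxide production, and it suppresses the light by which we detect it. Even one part in five hundred can make a responding leaf look silent. Her weak parent might respond perfectly well, and she could spend seasons mapping noise.

You may suggest diluting further, but then you dilute the trigger too. Boiling or filtering is also unlikely to help, because the inhibitor behaves like a small molecule. What works is dialysis, which lets it escape while elicitor activity stays behind.

So have her collect again, from late-instar larvae that have eaten rice for three days or more, and save a little untreated. She clears the rest, say at 14,000 × g for ten minutes at 4°C, and notes the volume. Now comes the step that matters most. The unheated liquid goes into 3.5 kDa tubing, and a sensible schedule is overnight in plenty of cold water with several changes. She keeps what is inside, measures it, and freezes portions at −80°C.

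Before screening, she sets up water, crude and dialyzed material at working strength, without leaves, with and without 2 µM peroxide. After five minutes, she divides the light gained from the spike in each sample by the light gained in water. If the dialyzed ratio is far below one, she dialyzes longer and makes her standards in that material. She also verifies that leaves still respond to it.

Then she treats rested strips at 1:100, allowing for swelling. If the sample grew by a fifth, a one-milliliter assay needs twelve microliters instead of ten. She reads before treatment and around hours one, three and five, converts against peroxide standards, and subtracts the initial values.

Now she can rank varieties by their rise above water controls and cross the consistent extremes. Remember that she will be mapping responses to the large components, because small elicitors may have left the bag.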